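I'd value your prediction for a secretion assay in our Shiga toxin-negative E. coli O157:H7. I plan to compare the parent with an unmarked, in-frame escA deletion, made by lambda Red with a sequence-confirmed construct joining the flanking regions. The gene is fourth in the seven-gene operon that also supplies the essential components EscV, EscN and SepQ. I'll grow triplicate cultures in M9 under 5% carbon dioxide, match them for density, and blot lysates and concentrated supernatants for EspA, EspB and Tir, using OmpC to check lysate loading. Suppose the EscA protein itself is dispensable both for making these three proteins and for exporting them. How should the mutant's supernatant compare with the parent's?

Let's follow EspA, EspB and Tir from their genes to the blot. They are encoded outside the operon we are editing, and we have stipulated that their production does not need EscA. Both strains should therefore start with similar supplies.

Next they need a working export machine, so we should ask whether the deletion damages its neighbours. Losing EscV, EscN or SepQ would block secretion and mimic a requirement for EscA. For that to happen, our edit would have to interrupt transcription, disrupt translation or remove part of an adjacent gene or its ribosome-binding site. An inserted cassette or frameshift could readily cause such trouble, but we have an unmarked, in-frame deletion with a confirmed junction. Transcription should continue and ribosomes should still finish at the normal stop. An overlapping signal remains possible and is easy to check on the sequence, but nothing given suggests one was removed. A stray mutation from recombineering that happens to disable secretion is less likely still.

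Once exported, some EspA stays on the cells as filaments, and some protein is lost on tubes or during concentration. Those losses should be alike in both strains. Lysis could also put protein in the medium, and OmpC in the lysates does not test for that. However, it would take substantial or unequal lysis to distort the comparison, and we have no reason to expect either in density-matched cultures under these secretion-inducing conditions.

We should therefore see EspA, EspB and Tir in the mutant's supernatant at about the parent's levels, with similar lysate bands and OmpC loading. If secretion unexpectedly fell, we would supply escA on a plasmid. Rescue would challenge the assumption that EscA is dispensable, while failure to rescue would send us looking at the neighbouring genes.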